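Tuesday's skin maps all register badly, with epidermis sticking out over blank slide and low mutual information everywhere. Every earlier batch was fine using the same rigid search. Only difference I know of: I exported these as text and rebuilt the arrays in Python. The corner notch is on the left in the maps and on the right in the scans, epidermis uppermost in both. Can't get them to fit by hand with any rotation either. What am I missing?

Your maps are almost certainly mirrored. The notch has swapped sides while the epidermis stays on top, and no rotation can undo that, so a rigid search can't fit them.

For an array ordered as rows, columns and wavenumbers, use np.flip(cube, axis=1), then rerun one map. The notch should agree, the epidermis should sit on tissue and the mutual information should return to its usual range.

The text export probably lists x in the opposite direction from the one your script assumes. If it includes coordinates, place pixels by those, matching the axis directions of your earlier batches. If you needed to rotate the maps to get the epidermis on top, check for swapped axes or C versus Fortran order in reshape, since a transpose also mirrors an image.

To verify the loader, export an older, good map as text and compare the rebuilt array with the original pixel by pixel. Then redo all of Tuesday's maps, including any masks or transferred labels. You shouldn't need to remeasure.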